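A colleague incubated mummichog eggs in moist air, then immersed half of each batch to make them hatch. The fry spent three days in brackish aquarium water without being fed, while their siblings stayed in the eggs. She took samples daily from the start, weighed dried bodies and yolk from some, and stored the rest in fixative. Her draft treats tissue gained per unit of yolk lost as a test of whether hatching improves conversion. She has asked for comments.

A fish with a working mouth and gut can take in microbes and detritus that a sibling sealed in its egg cannot reach. The draft's ratio assumes that yolk supplied all the gain, so any such intake would flatter the fry.

The most useful addition is a look inside the fixed specimens. View all fry and embryos ventrally under a dissecting microscope, opening any that are opaque. Photograph them and note yolk reserves, ingested matter and feces in three columns, with the embryos serving as the baseline. Then recalculate the dry mass ratio for each batch and treatment, omitting gut contents and using only the days before ingested matter turns up. Later fry may already have turned food into flesh, which no rinsing will undo.

An advantage present before ingestion can be discussed in terms of yolk. One arising afterward should be described as greater growth in water, possibly from yolk use or incidental feeding. The concern comes from limited observations of frog larvae, so these dissections are needed to learn whether her fry ate at all.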